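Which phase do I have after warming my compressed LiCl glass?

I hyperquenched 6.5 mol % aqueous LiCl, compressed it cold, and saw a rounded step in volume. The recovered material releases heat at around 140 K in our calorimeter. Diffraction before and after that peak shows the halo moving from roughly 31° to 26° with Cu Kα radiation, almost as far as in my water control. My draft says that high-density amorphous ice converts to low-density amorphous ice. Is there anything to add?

Best answer: Your glass may simply be relaxing. A salt-dominated glass becomes mobile and loses its densification at nearly the temperature where water transforms, so it can reproduce all three observations. What matters most is whether the dense state has its own, lower glass transition.

1. Make a concentration series running from water to a concentrated reference.

2. Pressure-anneal each sample to expose that transition. Warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench.

3. Scan at 30 K/min to just beyond the first exotherm, avoiding crystallization. Hold near 128 K for 30 minutes to bring out any weak low-density transition, then cool and rescan.

4. Magnify both traces. Polyamorphism gives a glass transition near 120 K before a spike and the exotherm, then a feeble one at 128–136 K on rescanning. Relaxation gives one transition near 140–142 K in both scans, about ten times the feeble step and matching the concentrated reference. Never judge by the rescan alone, because pressure-amorphized solutions can have a large 140 K step and still be polyamorphic.

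5. Vary the heating rate q over 10–50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. An activation energy E of about 20–40 kJ/mol is water-like, while 60–90 kJ/mol suggests solute control.

6. Take diffraction patterns about every 2 K. A jump with coexisting halos supports polyamorphism, and drift over about 10 K favors relaxation. Salt-broadened halos can overlap and resemble drift, so require agreement with calorimetry.

For your route, relaxation is likelier from roughly 6 mol % upward, though a hidden sharp component remains possible. That boundary has thin support and other labs' results are mixed, so check it in your series. If relaxation holds, write that the densified glass relaxes continuously toward its ambient-pressure structure, and drop the name low-density amorphous ice.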